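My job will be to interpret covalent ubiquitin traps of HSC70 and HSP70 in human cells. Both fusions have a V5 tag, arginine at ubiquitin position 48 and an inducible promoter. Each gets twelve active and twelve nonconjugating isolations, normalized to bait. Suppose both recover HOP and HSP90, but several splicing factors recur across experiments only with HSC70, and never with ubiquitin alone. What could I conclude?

I would be comparing two proteins through an attachment that cells can also treat as a disposal mark. If one carrier is cleared faster, unequal survival looks like unequal binding. Wild-type ubiquitin can do this sort of damage, emptying HSC70's list while leaving HSP70's intact, probably because chains grow on lysine 48 and attract the proteasome.

That route needs the lysine, though, and both of our fusions have arginine there, which cannot accept a chain. These are the K48R constructs with which both baits work, and recovering the known partners would confirm that they had.

I can therefore read the result in the ordinary way. The splicing factors would be reproducible candidates for preferential association with HSC70 in these cells, and I would take them forward to validation.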